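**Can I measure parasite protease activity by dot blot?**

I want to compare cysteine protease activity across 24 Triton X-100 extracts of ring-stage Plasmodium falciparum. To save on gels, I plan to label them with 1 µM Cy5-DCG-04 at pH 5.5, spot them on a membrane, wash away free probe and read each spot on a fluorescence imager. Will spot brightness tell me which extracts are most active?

**Best answer:** Pretreat your probe for 1 h in 10 mM NaOH and 10% DMSO, and pair every sample with a portion given 10 µM ALLN for 30 min before labelling. On gels of these extracts, active cysteine proteases account for only a few of the bands from the untreated ethyl ester, and base treatment reduces the others. A spot would add all those signals together. Because your format differs, check on one gel that ALLN-sensitive spot signal tracks the ALLN-sensitive bands. Then rank the extracts by the fluorescence that ALLN removes.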